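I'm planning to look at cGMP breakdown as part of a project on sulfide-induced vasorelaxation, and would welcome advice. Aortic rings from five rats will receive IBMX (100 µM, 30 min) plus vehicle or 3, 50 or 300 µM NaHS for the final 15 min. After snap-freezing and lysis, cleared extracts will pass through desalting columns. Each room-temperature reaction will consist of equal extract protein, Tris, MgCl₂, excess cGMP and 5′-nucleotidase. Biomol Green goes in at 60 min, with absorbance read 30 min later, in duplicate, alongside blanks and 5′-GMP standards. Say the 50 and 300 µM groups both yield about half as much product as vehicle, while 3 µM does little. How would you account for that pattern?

Biomol Green detects free phosphate, released here when phosphodiesterase converts cGMP to 5′-GMP and the nucleotidase hydrolyses it. Tissue phosphate and nucleotides could also contribute, but would have to supply at least half the vehicle signal to explain the drop. Desalting makes that unlikely, and an extract blank without cGMP measures the remainder.

Sulfide might also affect soluble guanylate cyclase and hence substrate supply. However, desalting removes GTP, none is added, and cGMP is already in excess, so the cyclase cannot plausibly change product twofold.

Carried-over IBMX or sulfide could inhibit the reaction, but the columns remove most of both, and every group receives the same IBMX. If sulfide left no lasting effect on phosphodiesterase, all four groups should therefore give similar colour.

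The likeliest account is that 50 and 300 µM NaHS roughly halve the extractable cGMP phosphodiesterase activity through a change that survives lysis and desalting. The effect emerges between 3 and 50 µM and then plateaus, suggesting partial inhibition or a resistant share of isoforms. Within 15 minutes, a modification such as persulfidation or altered phosphorylation is more plausible than reduced expression. Slower cGMP breakdown could support relaxation, although the assay identifies neither the modification nor the isoform.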